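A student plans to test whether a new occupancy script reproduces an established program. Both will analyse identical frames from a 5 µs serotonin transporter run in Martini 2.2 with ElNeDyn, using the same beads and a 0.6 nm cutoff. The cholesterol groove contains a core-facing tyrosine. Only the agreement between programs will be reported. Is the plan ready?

Model answer: The simulation constrains one part of a structure and measures contacts with another, so the measured surface can deform unnoticed. Here the tyrosine may well rotate into the membrane and change cholesterol occupancy despite a steady backbone. A claim about binding would require checking it against the atomistic structure, and restraining any artificial flip throughout production.

For that error to matter, however, the conclusion must depend on the groove being realistic. This one doesn't. Both programs receive the same coordinates, and should count the same contacts wherever the ring points.

The plan is ready without added restraints. The student should run both programs, compare contacts frame by frame, and trace any mismatch to the code.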